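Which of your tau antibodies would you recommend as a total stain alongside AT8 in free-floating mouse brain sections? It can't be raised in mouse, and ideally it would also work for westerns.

I don't have a catalogue of my own, but my pick would be a rabbit polyclonal against the C-terminal half of tau. The Dako (Agilent) polyclonal, A0024, is the classic choice if you can get it. It recognizes mouse and human tau regardless of phosphorylation, binds away from the AT8 site (pSer202/pThr205), and works in sections and westerns.

If your rabbit channel is taken, try a guinea pig polyclonal from Synaptic Systems or a chicken polyclonal from Aves or EnCor. For a long study, a recombinant rabbit monoclonal gives better lot consistency. Check the datasheet for both applications and for species reactivity, especially if you need to distinguish a human transgene from endogenous tau. Tau-5, Tau46 and HT7 are all mouse antibodies, so they are out.

I would start as follows.

1. Block 30 to 40 µm sections for an hour in TBS with 5% normal serum and 0.3% Triton X-100.
2. Titrate the Dako antibody at 1:500, 1:1,000 and 1:2,000, with AT8 at about 1:500, for one or two nights at 4°C with gentle rocking.
3. Apply highly cross-adsorbed secondaries at 1:500 for two hours at room temperature. An anti-mouse IgG1 secondary for AT8 reduces background from endogenous immunoglobulin, while biotinylated AT8 avoids it altogether.
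4. Include a no-primary control and a known AT8-positive section, since healthy adult brain may show very little AT8.
5. For westerns, load 10 to 20 µg of lysate prepared with phosphatase inhibitors and start at 1:10,000. Expect several bands at roughly 45 to 65 kDa.

Normal tau is mostly axonal, so diffuse neuropil staining is expected and easily mistaken for background. Tau also runs close to the IgG heavy chain, so use a light-chain-specific secondary when blotting for AT8. Finally, keep the mice warm and perfuse promptly, because anesthesia-induced hypothermia can raise tau phosphorylation substantially.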